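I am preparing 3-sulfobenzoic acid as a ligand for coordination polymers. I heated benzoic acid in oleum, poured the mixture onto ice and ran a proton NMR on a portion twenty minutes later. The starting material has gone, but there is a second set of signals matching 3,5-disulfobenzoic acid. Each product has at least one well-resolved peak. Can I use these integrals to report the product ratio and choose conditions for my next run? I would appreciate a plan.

You can use them. An early spectrum misleads when the ring is activated enough to shed sulfonic acid groups after the quench. That happens with emodin, which carries several hydroxyls: its crude di- and trisulfonic acids all become one monosulfonic acid within about three hours in acetonitrile/hexane, without heating. You started from benzoic acid, however, and every substituent on your products withdraws electrons. Desulfonating such compounds generally takes hot aqueous acid, so your ratio will hold on the bench.

Proceed in the ordinary way.

1. Make sure the sample represents the batch. If anything precipitated on the ice, dissolve it with more water before taking a portion.
2. Confirm that the acquisition was quantitative. Use a relaxation delay of at least five times the longest T₁, and correct the phase and baseline.
3. Check your assignments. The monosulfonic acid has four distinct aromatic protons. The symmetrical disulfonic acid gives two signals in a 2:1 ratio, with only small meta couplings.
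4. Divide each chosen integral by the number of protons it represents. If these values are M for the mono compound and D for the di compound, report the monosulfonated mole fraction as M/(M + D).
5. Reduce the second sulfonation in the reaction itself. Lower the temperature, shorten the heating or use less free sulfur trioxide, changing one variable at a time. Quench small aliquots onto ice in the hood, and stop when the benzoic acid is nearly consumed.
6. Purify the present batch whenever convenient, by fractional crystallization of the salts or by ion-exchange chromatography. Examine the isolated material by NMR before using it as a ligand.

Treat the disulfonated portion as a real loss of yield, since stirring this crude at room temperature will not recover it.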